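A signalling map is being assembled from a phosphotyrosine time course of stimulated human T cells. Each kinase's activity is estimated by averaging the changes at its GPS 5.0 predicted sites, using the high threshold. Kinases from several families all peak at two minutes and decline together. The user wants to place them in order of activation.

**Likely cause:** The curves may be averages of largely the same sites. With GPS 5.0 tyrosine models, moving from a 15% to a 4% false-positive rate increases sharing among distantly related kinases, so the high threshold can blur their timing.

**Diagnosis:** Rebuild the sets over known human phosphotyrosines at 15%, 9% and 4%. Calculate J = |A ∩ B| / |A ∪ B| for each pair of sets, and count kinases with any J of roughly 0.5 or above. See whether the matching curves belong to those pairs. Then drop the most connected sites and recompute J to test for a common core.

Well-studied sites might supply that core, though this is not established. Look for more kinases per site at 4% as database listings increase, comparing successive groups by Kolmogorov-Smirnov tests.

**Remedy:** Recalculate activities at the cutoff with the lowest overlap and sufficient coverage, probably 15%. Draw kinases that still overlap strongly as one node, without ordering them. Repeat the diagnosis before carrying this setting to another predictor or kinase class.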